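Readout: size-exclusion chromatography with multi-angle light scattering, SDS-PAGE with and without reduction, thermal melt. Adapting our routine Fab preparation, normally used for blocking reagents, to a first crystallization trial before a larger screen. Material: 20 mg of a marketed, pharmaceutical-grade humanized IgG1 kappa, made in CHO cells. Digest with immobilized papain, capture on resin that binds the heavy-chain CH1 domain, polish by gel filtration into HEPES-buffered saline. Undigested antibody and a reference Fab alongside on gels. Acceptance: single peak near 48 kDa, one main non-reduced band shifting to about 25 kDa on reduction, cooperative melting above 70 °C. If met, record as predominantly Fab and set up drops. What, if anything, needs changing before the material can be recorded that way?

The main concern is whether something other than Fab could meet these criteria. Papain also produces Fc, which is about 50 kDa, can remain disulfide-linked at the hinge and reduces to chains not far above 25 kDa. Mass and gels alone would therefore be weak evidence of identity. Here, however, capture is through CH1, which Fc lacks, so Fc should flow through. Intact antibody, singly cleaved antibody and F(ab′)2 will bind, but at roughly 100–150 kDa they are separable by gel filtration and would be evident by light scattering and on the non-reduced gel.

The digestion reagents could have effects of their own. Papain needs a thiol activator, usually cysteine, which can also open the disulfide between the heavy and light chains. Substantial opening would give a strong 25 kDa band without reduction and fail the stated criteria. Appreciable cleavage within the domains would show as smaller reduced fragments beside the reference Fab, and immobilizing the enzyme limits carryover into the drops. Slightly ragged hinge ends might escape detection and could influence crystallization, but the material would still be Fab.

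Elution from CH1 resin is normally acidic, which could cause aggregation or unfolding. Gel filtration removes aggregates and restores a neutral buffer, while the melt tests folding. The pH of HEPES drifts downward on heating, but that cannot make another fragment pass as Fab.

The starting material leaves little room for an impostor. A pharmaceutical-grade monoclonal supplies one defined antibody with only trace host protein, and its formulation excipients should be largely removed over two columns. The conserved glycan leaves with Fc. Twenty milligrams gives a theoretical yield of about 13 mg of Fab, so even modest recovery will support a first trial.

Selective capture establishes identity, and the readouts establish size, chain pairing and folding. Nothing needs changing. If the criteria are met, record the material as predominantly Fab and set up the drops.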